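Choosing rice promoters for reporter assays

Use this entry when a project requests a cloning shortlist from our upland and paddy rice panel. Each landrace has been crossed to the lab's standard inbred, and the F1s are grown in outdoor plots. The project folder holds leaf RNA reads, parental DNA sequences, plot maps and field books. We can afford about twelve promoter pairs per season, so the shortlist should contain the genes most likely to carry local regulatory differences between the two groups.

1. Open the field book before ranking anything, and plot group against collection order. The two alleles of a hybrid can react differently as the day advances. During a harvest of an hour or two, this may affect more genes than ancestry does, so a simple ranking can waste the cloning budget.

2. Stop if one group was finished before the other began. Mark the contrast as confounded and request new tissue. Regression cannot reliably separate the effects, and a lack of trends within groups is no guarantee.

3. For new material, plant upland and paddy hybrids as neighbouring pairs in randomised blocks and collect them alternately. Log order, time, team and position. This spreads changing conditions across both groups, which stage matching cannot do.

4. Call SNPs from parental DNA and phase them against the inbred. Swap alleles in the reads, remap, and discard those that map differently, because alignment bias imitates imbalance.

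5. In each sample, retain SNPs with both alleles seen, at least ten reads and an absolute log2 ratio below two. This removes doubtful sites at the cost of some real extremes. Count each assignable read once per gene to avoid inflating the evidence.

6. Fit log2(landrace/inbred) = group + block + team + cubic of order within team, with precision weights so that noisy ratios count less. Include design covariates such as latitude of origin, and simplify the curve for small panels.

7. Tally genes associated with order and with group, and refit without order to expose fragile candidates. Under linear drift, unadjusted bias equals the slope times the gap between the groups' mean collection times.

8. Confirm that log ratios are roughly symmetric around zero, that variation exceeds counting noise, and that siblings agree best at shared haplotypes. This verifies the counting only and never overrides step 2.

9. Shortlist from the adjusted effects. They support cis differences in leaves under these field conditions, while upland adaptation remains a separate question.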